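Cycloheximide tests are meant to reveal which genes can be switched on without new protein synthesis. Some transcripts that do need new protein are suppressed at first and then recover, probably through stress signalling and loss of feedback repressors. Measured only late, they are put in the wrong class.

Assays of T cell receptors can mislead similarly. The activation marker CD69 builds towards a plateau, so an insensitive receptor can equal a sensitive one overnight despite trailing at four hours. In each assay, waiting allows a hindered response to make up lost ground.

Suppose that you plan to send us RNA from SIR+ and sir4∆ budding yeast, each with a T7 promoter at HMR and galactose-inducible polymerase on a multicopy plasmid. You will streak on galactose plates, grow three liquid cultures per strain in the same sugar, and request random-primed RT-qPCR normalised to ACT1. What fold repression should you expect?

Your response would start on the plate and be read days later, long enough for an initial difference to be largely erased. Silencing is the hindrance, like the drug or the poor receptor, and sir4∆ is the unhindered reference. As SIR+ gains on it, the ratio falls, and you could conclude that silenced chromatin hardly impedes the polymerase. The resemblance is one of timing. Escape here may come from brief chromatin openings, but that is unproven.

Expect only two- to threefold from this plan, although the same locus gives around 200-fold two hours after induction. To capture that block, keep galactose out of plates and starters. Grow in 2% raffinose, since glucose delays induction, and add galactose to 2% at OD600 0.7. Freeze pellets just beforehand and at 0.5, 1, 2, 4 and 8 hours. Label each with its time, and we will calculate repression at two hours after confirming that sir4∆ is strong and SIR+ remains near baseline.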